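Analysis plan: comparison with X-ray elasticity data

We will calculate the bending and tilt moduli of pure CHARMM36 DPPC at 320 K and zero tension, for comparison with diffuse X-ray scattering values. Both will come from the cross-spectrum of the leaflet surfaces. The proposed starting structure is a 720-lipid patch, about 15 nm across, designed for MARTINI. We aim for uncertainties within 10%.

Leaflets decouple near qd = 0.8 nm⁻¹ in CHARMM36, about 25% below MARTINI, which narrows the fitting range. We will therefore fit qd with both moduli on an all-atom pilot, then count distinct nonzero q = (2π/L)√(i² + j²) below 0.9qd, for side L and integers i and j. We require at least four, plus agreement across time blocks and cutoffs. We expect only two here, regardless of run length. On failure, we will first try about 1,800 lipids, and make the X-ray comparison only once the errors meet our target.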